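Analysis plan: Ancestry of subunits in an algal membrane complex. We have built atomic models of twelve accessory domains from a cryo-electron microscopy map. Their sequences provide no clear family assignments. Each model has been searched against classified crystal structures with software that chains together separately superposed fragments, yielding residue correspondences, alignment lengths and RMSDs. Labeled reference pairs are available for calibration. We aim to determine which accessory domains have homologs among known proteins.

The primary measure will be RMSD from one rigid superposition of all N matched Cα pairs. The search will supply correspondences only. Its piecewise RMSD conceals differences in fragment arrangement and makes unrelated domains resemble relatives, even when breaks are penalized.

Matched positions will be read from the models as built and the crystal structures as deposited. After centering both sets, we will obtain one proper rotation R by the Kabsch algorithm and calculate √(Σ‖aᵢ − Rbᵢ‖²/N) from the centered positions. No outliers will be excluded.

Assignments will require RMSD − mN to fall below a threshold. Both parameters will be fixed beforehand on identically processed reference pairs, maximizing specificity at 90% sensitivity.

Because the advantage for these models is unquantified, rigid and piecewise scoring will be compared at equal sensitivity on superfamilies excluded from training. Random pairs and difficult decoys will be reported separately. Candidates showing large hinge motions will be inspected and, where appropriate, scored by domain. Assignments will remain provisional wherever a shared fold is the only evidence.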